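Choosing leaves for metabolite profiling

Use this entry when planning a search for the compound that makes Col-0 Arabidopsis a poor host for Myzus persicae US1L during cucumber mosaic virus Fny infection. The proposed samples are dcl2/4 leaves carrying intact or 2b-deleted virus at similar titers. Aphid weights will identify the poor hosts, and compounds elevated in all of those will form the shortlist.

Low aphid weights can reflect different mechanisms. Both viruses depress growth on dcl2/4, but only the deletion gives normal deterrence, while the response to intact virus suggests toxicity. Pooling them could misdirect the shortlist.

1. Grow both genotypes together with mock, intact and deletion treatments, and check titers, so that batch and virus load do not mislead you.

2. Weigh at least 24 one-day-old nymphs per treatment before and after five days. Quantify growth as (ln final weight − ln initial weight)/days.

3. Transfer all groups to healthy Col-0 to test recovery against transferred mocks from the same genotype.

4. Collect 12-hour electrical penetration graphs from about 15 adults per treatment, since recovery alone cannot establish deterrence. Compare phloem ingestion with mocks overall and by half to catch late effects.

5. Build the shortlist from treatments that share the reduced feeding and recovery seen with intact virus in Col-0, since that is the response being explained. Test each candidate by measuring it and assaying plants deficient in it.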